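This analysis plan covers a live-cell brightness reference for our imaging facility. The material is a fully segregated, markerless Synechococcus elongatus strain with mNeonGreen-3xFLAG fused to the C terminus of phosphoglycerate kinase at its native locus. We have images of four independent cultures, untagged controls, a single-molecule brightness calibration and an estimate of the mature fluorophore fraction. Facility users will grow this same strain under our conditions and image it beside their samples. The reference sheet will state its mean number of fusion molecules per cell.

An abundance correction is needed when a fusion count stands in for the protein in wild-type cells, because this tag can roughly halve protein levels in S. elongatus. Here, the reported quantity is the number of fusion molecules in the tagged strain itself. Any effect of tagging is already part of that quantity, so the standard calculation applies.

1. We will outline cells, integrate their fluorescence and subtract the autofluorescence of size-matched untagged controls.

2. We will divide the net signal by the brightness of one molecule under identical settings to obtain fluorescent molecules per cell.

3. We will divide that result by the mature fraction to obtain total fusion molecules per cell.

4. We will check by western blot that the fluorophore remains attached, since free fluorophore would be miscounted as fusion.

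5. We will average within each culture and report the mean across cultures, with uncertainty that includes the calibration.

The sheet will list both fluorescent and total counts, without further scaling, along with the growth conditions under which they hold.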